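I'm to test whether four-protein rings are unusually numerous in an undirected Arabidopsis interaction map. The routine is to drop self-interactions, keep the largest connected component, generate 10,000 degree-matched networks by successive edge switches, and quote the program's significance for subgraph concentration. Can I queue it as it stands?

All my uncertainty would come from inside one run. Repeats say nothing about whatever they have in common, so they can cluster tightly around the wrong value. Crop spectrometers do this: each gives tight replicates, yet units with different optics can disagree on a water index, possibly through stray light and dark signal.

What my repeats share is ancestry. Each network is an edit of the last, so the chain may linger among similar ones, understate the spread and make ordinary rings look exceptional. That happens in some directed networks. For an undirected map it's only a suspicion, which reruns can test.

So I'll queue four chains with different seeds, save every count, and compare histograms, means, standard deviations and verdicts. If they disagree, I'll add switches before and between samples, and call significance unresolved if that fails. Also, concentration is the rings' share of all connected four-node subgraphs, a total that switching changes, so it can give a different verdict. I was asked about numbers, so I'll make count the primary test and compute both.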